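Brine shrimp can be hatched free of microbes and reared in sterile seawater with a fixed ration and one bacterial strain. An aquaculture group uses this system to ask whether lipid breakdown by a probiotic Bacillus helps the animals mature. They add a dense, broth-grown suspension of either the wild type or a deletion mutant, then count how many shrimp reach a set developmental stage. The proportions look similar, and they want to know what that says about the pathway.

The natural next move is to count more shrimp. But write bacterial nutrient supply as S = cN + M, where N is cells added, c is nutrients carried per cell, and M is production from the ration. The deletion mainly affects M. If cN already meets the animals' needs, both strains succeed, whatever the sample size.

So shrink N. Compare both strains at about 10³ CFU/mL, or the lowest dose where the wild type works, alongside the dense dose. Plate water and shrimp to confirm equal proliferation and colonisation. A deficit then implicates M. This model is inferred from mosquitoes, and the paired doses test it in shrimp.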